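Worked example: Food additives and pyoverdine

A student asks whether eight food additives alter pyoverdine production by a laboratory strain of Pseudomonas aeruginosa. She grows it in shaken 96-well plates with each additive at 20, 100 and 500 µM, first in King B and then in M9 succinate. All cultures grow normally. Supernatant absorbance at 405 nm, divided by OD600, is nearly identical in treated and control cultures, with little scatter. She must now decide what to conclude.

Before calling the additives inactive, she should retest them in well-aerated flasks. Her replicates establish precision, but every culture grew in the same kind of vessel. Pyoverdine production depends partly on oxygenation, and wells can be oxygen-limited despite shaking. If the controls are already restricted, inhibition may go unseen. A compound that looks inert in wells can remove a quarter, or even most, of the production in flasks.

1. Prepare 50 mL Erlenmeyer flasks containing 5 mL of M9 succinate, to be shaken at about 180 rpm. This change of vessel, with its one-tenth fill, is the essential step.
2. Include all eight additives at 500 µM, the highest screened concentration that left growth normal. Uniformly negative data cannot identify likely responders.
3. Set up parallel plates with matching inoculum, medium, solvent and temperature. Give each format its own solvent controls and at least three biological replicates.
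4. Follow growth curves and harvest at comparable phases, which may fall at different times.
5. Read supernatant A405, correct it with additive-only blanks, and divide by OD600. These blanks matter because undissolved material scatters light.
6. For each format, calculate R = normalized treated signal / normalized control signal, with a confidence interval. Percent reduction is 100 × (1 − R).
7. Compare R across formats, then compare the controls. Weaker control production in wells suggests that the plate is limiting.

If the intervals exclude a meaningful change in both vessels, she can report no substantial effect under the stated conditions. If the vessels disagree, she should report both and measure dose responses in the responsive one. A claim confined to microplate cultures needs no flask work.

Evidence for this masking is limited, and its frequency across strains and species is unknown. Mixing, compound dispersal and sorption to plastic could also contribute. Before crediting oxygen, she should vary the fill volume in identical flasks and, ideally, measure dissolved oxygen.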